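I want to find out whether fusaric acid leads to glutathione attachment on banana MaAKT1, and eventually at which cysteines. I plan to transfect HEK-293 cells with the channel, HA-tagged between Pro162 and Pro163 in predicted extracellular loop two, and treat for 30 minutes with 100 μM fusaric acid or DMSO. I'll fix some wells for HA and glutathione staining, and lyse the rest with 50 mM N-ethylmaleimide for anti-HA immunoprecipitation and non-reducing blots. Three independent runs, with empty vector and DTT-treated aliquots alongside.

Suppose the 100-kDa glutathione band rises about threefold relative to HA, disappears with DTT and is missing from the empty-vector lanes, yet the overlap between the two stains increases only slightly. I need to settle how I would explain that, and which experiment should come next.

Let's walk down the blot side first. DMSO is matched between treatments, and the HA tag adds no cysteine. N-ethylmaleimide caps free thiols, including free glutathione, which limits attachment during lysis while leaving existing disulfides intact. The precipitating antibody can shed DTT-sensitive fragments near 100 kDa, but those would appear with empty vector too. Mild detergent could bring along a glutathionylated partner, although it would have to match the channel's size and supply much of the signal. That is possible, but less likely than modification of the channel itself.

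Now we take the staining side. Fixative can retain some free glutathione and alter epitopes, while permeabilisation lets the antibody see glutathionylated proteins throughout the cell. Without permeabilisation, we would see surface HA and miss cytoplasmic modifications. Either way, overlap reports proximity within roughly 250 nm, and our channel probably contributes little of that glutathione signal. If it contributed 2%, tripling its share would add only about 4%.

So we can read the blot as a roughly threefold increase in reversible glutathionylation of MaAKT1 in these cells, with the small change in overlap being just what a poorly selective readout would give. Next we should map sites by mass spectrometry of the immunoprecipitated band, keeping N-ethylmaleimide, omitting reduction and looking for cysteines carrying an extra 305 Da. That also settles whether the glutathione is on the channel or a partner. We then mutate candidates to serine, singly and together, and repeat the glutathione-to-HA blot, checking that expression and surface delivery are preserved.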